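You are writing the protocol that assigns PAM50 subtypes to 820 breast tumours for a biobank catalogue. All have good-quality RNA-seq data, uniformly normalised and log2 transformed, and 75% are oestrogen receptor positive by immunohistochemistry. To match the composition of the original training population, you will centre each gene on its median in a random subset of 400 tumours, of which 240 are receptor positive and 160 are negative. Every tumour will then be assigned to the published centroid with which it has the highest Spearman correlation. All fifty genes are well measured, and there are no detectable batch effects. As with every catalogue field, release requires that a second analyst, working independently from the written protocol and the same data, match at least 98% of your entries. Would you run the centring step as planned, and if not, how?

Centring determines what each tumour is compared against, so a cohort that is 75% receptor positive does need rebalancing. Otherwise the medians would sit too close to luminal expression and push some luminal tumours into other classes. The 60:40 mixture deals with that. With all fifty genes well measured and no batch effects, I see little to worry about in the input.

But what will the second analyst do on reading "a random subset"? They will draw a different 240 of the 615 positive tumours and a different 160 of the 205 negative ones. Their medians will differ slightly from mine, by something like 0.06 standard deviations for a roughly normal gene. Spearman correlation does not protect me, because each gene shifts by its own amount, which can change the ranks within a tumour.

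Most calls would survive that. However, luminal A and luminal B lie along a continuum, and some tumours will be almost equally correlated with two centroids. Switches in opposite directions could leave the subtype totals nearly unchanged, yet each would count as a mismatch. Release allows only 16 mismatches among 820 entries. I cannot tell whether two draws would exceed that, but it is plausible, and the field could then fail although we had both followed the protocol correctly.

A stated seed would help only if we also shared the software and sample order. Listing the 400 identifiers would work, though it would preserve an arbitrary draw. The numbers allow something simpler. Counting every negative tumour twice gives 410 negative values alongside 615 positive ones, which is exactly 60:40 and uses all the data. The total of 1,025 is odd, so there is not even a choice about how to define the median.

I will replace the random subset with that rule, subtract the resulting gene medians from all 820 tumours, and assign centroids as planned. Borderline tumours will remain biologically ambiguous, but I am confident that centring will no longer make two careful analysts disagree about them.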